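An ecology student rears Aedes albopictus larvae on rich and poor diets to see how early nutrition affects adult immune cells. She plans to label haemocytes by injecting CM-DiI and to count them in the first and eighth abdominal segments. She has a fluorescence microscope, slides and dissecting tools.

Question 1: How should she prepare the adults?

Answer: She should keep them in one piece and view the cells through the dorsal cuticle. After injection, each live adult spends 20 minutes at 27°C. She then cold-anaesthetises it, fastens it back upwards with the wings out of the way and the thorax free of pressure, and counts at once between predetermined landmarks.

Question 2: Why would a conventional body-wall mount serve for only one of her two segments?

Answer: Segment one adjoins the flight muscles. Dissection disrupts their fibres, which become labelled with CM-DiI and drown out adjacent haemocytes. Segment eight lies well away from these muscles, so either preparation should give much the same number there.

Question 3: What should she verify in her own material?

Answer: The size of the loss in this species is uncertain. She should score some adults whole, dissect those individuals, and calculate intact minus dissected counts, noting any muscle that has begun to fluoresce. Because dark cuticle can also block her view, she should confirm that cells are similarly visible in both diet groups.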